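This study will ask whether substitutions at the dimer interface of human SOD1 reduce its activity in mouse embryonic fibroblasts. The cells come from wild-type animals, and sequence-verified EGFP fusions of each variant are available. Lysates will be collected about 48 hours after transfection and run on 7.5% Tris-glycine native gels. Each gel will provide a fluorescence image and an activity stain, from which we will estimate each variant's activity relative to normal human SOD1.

The obvious analysis would divide the clearing at each EGFP band by its fluorescence. However, that fusion travels so near mouse SOD1 under these conditions that we would actually calculate (fusion activity + overlapping host activity) / fusion fluorescence. The bias is unmeasured, but equal host and fusion contributions would roughly double an estimate, and poorly expressed variants should be especially vulnerable.

We will therefore build tdTomato fusions for the activity endpoint and limit EGFP to localization and denaturing immunoblots. Because the evidence for separation is qualitative and limited to one line and gel system, a gel will qualify only if untransfected and inactive G85R controls show no clearing where the fusions run. Failure will prompt a change in acrylamide percentage or running time. A dilution series will establish linear loading for both signals.

The endpoint will be background-subtracted fusion clearing divided by corresponding fluorescence, relative to wild type on that gel. We will exclude the host band, include monomers, dimers, and oligomers consistently, and report the dimer fraction separately. We will interpret the endpoint as activity per soluble fusion, which also depends on copper loading.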